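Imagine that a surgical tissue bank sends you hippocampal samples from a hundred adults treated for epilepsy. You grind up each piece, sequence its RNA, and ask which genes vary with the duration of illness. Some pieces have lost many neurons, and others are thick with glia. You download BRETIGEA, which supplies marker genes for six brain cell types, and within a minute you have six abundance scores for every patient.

Now, what would the software have done with a hundred unrelated genes? It would have handed you a score just the same. Having six columns does not mean you have measured six things.

If genes track one cell population, they should rise and fall together across patients. So take each type's leading 100 markers and find their median pairwise Pearson correlation. In older people's cortex, expect around 0.4 to 0.8 for five of the types, but only about 0.1 for oligodendrocyte progenitors, or OPCs. Treat those values as informal landmarks.

Next, ask whether different markers tell the same story. Pick 50 at random from the leading 500, or 25 from 250 for OPCs, and score everyone. Repeat a hundred times and correlate the runs. Don't substitute the correlation between a score and its own markers, which is circular, or compare nested lists, which agree partly because they share genes.

A type that fails both tests stays out of your regression. In aged cortex, that ordinarily leaves neurons, astrocytes, microglia, oligodendrocytes and endothelium. Epileptic hippocampus could behave differently, so test OPCs afresh.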